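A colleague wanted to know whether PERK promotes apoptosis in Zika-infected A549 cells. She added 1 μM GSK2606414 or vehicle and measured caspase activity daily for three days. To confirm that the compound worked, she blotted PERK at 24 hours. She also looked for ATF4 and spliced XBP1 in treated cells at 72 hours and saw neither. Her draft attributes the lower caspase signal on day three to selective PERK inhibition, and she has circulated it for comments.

The draft needs a direct measurement of IRE1α on the day of the claimed effect. In these infected cells, GSK2606414 can leave IRE1α phosphorylation intact at 24 hours yet partly reduce it at 48 and 72. Her early PERK blot cannot detect that. The empty late lanes do not help, because ATF4 and spliced XBP1 fade without drug while the sensors stay phosphorylated. She should proceed as follows.

1. Collect mock and infected lysates, with and without drug, at all three times. Add tunicamycin controls with and without drug.

2. Probe every set for PERK, phospho-IRE1α, total IRE1α and a loading control. This is the essential addition. Include phosphorylated and total eIF2α, and examine ATF6 cleavage before calling that arm spared.

3. Compute R as phosphorylated over total protein, then percent inhibition as 100 × (1 − R with drug / R with vehicle) for each day. Apply a paired test to log ratios from at least three independent experiments. Plot totals too, since falling total IRE1α inflates R.

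4. Interpret ATF4, CHOP and XBP1 splicing only where infected vehicle controls show them.

5. Judge PERK blockade by loss of its slower band. Phospho-eIF2α may barely change early and fall incompletely later, probably because other kinases contribute.

6. If phospho-IRE1α changes, titrate at 72 hours and read both sensors. Expect that no dose may separate them. If none does, report both as affected and repeat the caspase assay with PERK depletion or an unrelated inhibitor.

7. Draw a separate conclusion for each day. PERK attribution is strongest where IRE1α is unchanged, and a day without a caspase effect could still conceal cooperation between arms.

The expected pattern rests on limited evidence from one cell line and strain, so her own blots must decide. A decrease would neither distinguish off-target action from crosstalk nor demonstrate reduced IRE1α nuclease activity.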